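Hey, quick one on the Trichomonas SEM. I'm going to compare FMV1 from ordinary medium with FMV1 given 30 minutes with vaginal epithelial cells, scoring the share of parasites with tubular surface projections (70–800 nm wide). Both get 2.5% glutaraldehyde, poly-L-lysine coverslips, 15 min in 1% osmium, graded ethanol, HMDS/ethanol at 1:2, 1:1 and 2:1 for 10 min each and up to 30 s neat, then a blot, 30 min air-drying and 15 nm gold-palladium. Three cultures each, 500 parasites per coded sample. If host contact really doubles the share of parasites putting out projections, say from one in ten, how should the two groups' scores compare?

My first thought is whether HMDS drying could make threads that I'd score as projections. Drying can pull mucus or residual protein into strands, but the membranes here are already fixed with glutaraldehyde and osmium, and HMDS has no obvious way to draw new tubes from them. Both groups also get the same treatment. If false threads appeared on a rough 5% of otherwise negative cells, 10% and 20% would become about 15% and 24%. To bury the difference, they would have to appear on a large share of cells, which seems unlikely.

I also wonder about losing real projections, since the neat HMDS step is short and 70 nm tubes are delicate. But the graded exchange is gentle, single cells equilibrate quickly, and HMDS has low surface tension. The coating adds roughly up to 30 nm to their width, so they should stay easy to see. Even if a quarter of positive cells lost every projection, I'd get 7.5% against 15%, which is still a doubling.

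The one thing that differs between samples is the presence of host material, so could epithelial microvilli or debris inflate the contact group? That would need about one parasite in ten to be miscalled to mimic the whole effect. I doubt it would come close if a projection has to be visibly continuous with the parasite surface, and the flagella are recognised by their origin and excluded.

So I'd expect the host-contact group to score about twice as high, roughly 20% against 10%, or about 100 versus 50 parasites per 500. Counting error is only around one to two percentage points per sample, well below that gap. The absolute percentages may shift a little with preparation, but the protocol should show the increase as planned.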